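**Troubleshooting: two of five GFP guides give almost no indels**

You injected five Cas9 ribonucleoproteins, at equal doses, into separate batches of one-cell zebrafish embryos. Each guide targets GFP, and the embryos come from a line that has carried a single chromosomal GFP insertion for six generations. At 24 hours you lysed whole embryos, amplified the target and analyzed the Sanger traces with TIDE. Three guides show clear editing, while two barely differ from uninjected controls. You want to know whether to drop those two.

Whole-embryo lysates can hide editing when the target sits on an injected plasmid. Much of that DNA appears to remain uncut in the cytoplasm, so nuclei must be purified through sucrose before extraction. Your GFP, although foreign, is inherited on a chromosome. Its copies are already nuclear, and no cytoplasmic pool dilutes their indels. Keep your usual lysis and dose, and read the scores as they stand. Provided the injections went well and the traces are clean, drop the two weak guides and continue with the best of the other three.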